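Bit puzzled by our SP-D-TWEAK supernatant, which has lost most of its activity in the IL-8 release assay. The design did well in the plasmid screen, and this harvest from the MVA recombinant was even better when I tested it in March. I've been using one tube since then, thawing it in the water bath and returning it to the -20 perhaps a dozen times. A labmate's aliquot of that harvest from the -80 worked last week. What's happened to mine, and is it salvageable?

Repeated freezing and thawing has almost certainly damaged it, and I wouldn't try to rescue that tube. A dozen cycles, with water bath warming and storage at -20, can unfold and aggregate a multimeric fusion, and that activity won't come back. Your labmate's result shows the harvest itself is fine.

1. Get another aliquot from the -80, thaw it on ice and mix gently.
2. Split it into single-use volumes, say 50 to 100 µL, in low-binding tubes. If it's serum-free, add 0.1% low-endotoxin BSA to limit losses to the plastic.
3. Snap-freeze and store at -80. Keep any thawed leftovers at 4 °C for a few days at most.
4. Run a dilution series in the IL-8 assay to reset your working dilution, with the old tube alongside if you want confirmation.

If the fresh aliquot also fails in your hands, check your responder cells and ELISA using TNF or recombinant TWEAK, and try your labmate's cells. If no frozen aliquots remain, make another harvest from the same MVA stock, as there's no reason to redesign anything.

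The decline was probably gradual, so repeat any important potency comparisons that relied on the old tube.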